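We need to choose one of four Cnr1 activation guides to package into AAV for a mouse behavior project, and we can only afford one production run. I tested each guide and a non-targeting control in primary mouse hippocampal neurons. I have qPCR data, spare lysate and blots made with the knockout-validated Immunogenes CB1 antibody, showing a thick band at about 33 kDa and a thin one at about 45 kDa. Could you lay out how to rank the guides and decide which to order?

Each lane separates the forms of protein that your antibody recognizes, and extra transcription need not increase those forms equally. A knockout removes them all, so it says nothing about which will rise. With this antibody, expect an effective guide to raise the thin band roughly two- to fivefold and leave the thick band near control levels.

Ranking on the thick band could therefore mean ranking noise. Adding the bands also compresses the differences. If the responsive band makes up fraction f of the control signal and rises F-fold, the total changes by 1 + f(F − 1). With f = 0.15, twofold and fourfold guides would read as just 1.15 and 1.45.

1. Designate the ~45 kDa band as the ranking measure before comparing guides. This choice matters most.
2. Run serial dilutions of control and activated lysate to find each band's linear range. Use two exposures if necessary, because saturation can also flatten a response.
3. Blot every guide with controls on the same membrane, using independent culture preparations as replicates.
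4. Subtract background and normalize each band to loading. Divide by the control mean for that band.
5. Rank the guides by their ~45 kDa fold changes, with uncertainty, and list the ~33 kDa values alongside. Label both by mass, since their identities are unresolved.
6. Look for agreement in direction with qPCR. Protein need not scale with mRNA, so transcript levels alone should not pick the winner.
7. Retest the leading guides in fresh cultures with a second antibody, such as Cayman's, or a functional assay. Results elsewhere have been mixed, so confirm that the upper band tracks activation in your hands before paying for virus.
8. Order the guide with the strongest reproducible, corroborated increase. Before starting behavior, check well-transduced hippocampus the same way, allowing for a smaller rise of around twofold.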